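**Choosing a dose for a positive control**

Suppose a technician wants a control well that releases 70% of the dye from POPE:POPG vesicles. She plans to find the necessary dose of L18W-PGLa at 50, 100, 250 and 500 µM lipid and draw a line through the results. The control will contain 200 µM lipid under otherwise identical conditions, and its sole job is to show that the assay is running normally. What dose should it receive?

Such a line needs care when it is used to calculate bound peptide. In this system its partition coefficient can reach about eight times the tryptophan value, and both then need checking against free peptide measured after vesicle removal.

The technician, however, is only predicting equal leakage inside her calibrated range, which requires no knowledge of true binding. She should fit dose = slope × lipid + intercept to her four points, evaluate it at 200 µM, and use that dose in the control well.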